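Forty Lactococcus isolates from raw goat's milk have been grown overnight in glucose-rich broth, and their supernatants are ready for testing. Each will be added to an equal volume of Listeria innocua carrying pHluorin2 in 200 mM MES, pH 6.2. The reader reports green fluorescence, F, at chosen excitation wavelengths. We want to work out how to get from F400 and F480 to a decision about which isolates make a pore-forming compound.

Intact and permeabilized cells both give two excitation peaks, whose balance reports cytoplasmic pH. Acidic, lactate-rich supernatant can abolish both despite the MES, leaving a quotient that misleads in either direction. Hence, first neutralize supernatants to pH 6.2 with NaOH.

Two peaks imply a valley, so also measure midway, at 440 nm. Fit F = ax² + bx + c at x = −40, 0 and 40 nm. Adding the outer equations gives F400 + F480 = 3200a + 2F440. A valley requires a = (F400 − 2F440 + F480)/3200 > 0. Interpret F400/F480 only then. Otherwise, check the pH and retest.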